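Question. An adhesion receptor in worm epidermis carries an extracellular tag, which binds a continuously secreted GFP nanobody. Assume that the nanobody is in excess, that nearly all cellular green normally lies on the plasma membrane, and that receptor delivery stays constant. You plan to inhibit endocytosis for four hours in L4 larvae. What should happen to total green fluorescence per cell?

Model answer. Prolonged labelling allows a signal to gather beyond the site where it first binds, so totals can reflect past traffic. With secreted nanobodies, internalised receptor can probably outshine the surface pool, and stopping uptake then makes cells dimmer.

For that reversal to occur, there must be substantial internal fluorescence to lose. Here nearly all the green is on the plasma membrane, so total brightness follows surface abundance.

The ordinary prediction therefore holds. Delivery continues, removal slows, and spare nanobody labels the new arrivals. Expect the cells to brighten, although perhaps only slightly if the receptor normally turns over slowly, and interpret the gain as receptor accumulating at the surface.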